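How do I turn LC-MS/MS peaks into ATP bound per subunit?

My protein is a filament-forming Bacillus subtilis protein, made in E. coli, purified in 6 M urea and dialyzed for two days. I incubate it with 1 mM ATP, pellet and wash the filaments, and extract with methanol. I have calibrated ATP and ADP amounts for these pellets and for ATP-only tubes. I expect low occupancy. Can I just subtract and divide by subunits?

First extract filaments that never received ATP. Even after urea and dialysis, protein can carry ATP and ADP from E. coli, which ATP-only tubes miss. At low occupancy, even traces distort the answer.

Process that same-batch control and plain buffer exactly like your samples. For each nucleotide, calculate total = (filaments with ATP − ATP only)/subunits and baseline = (untreated filaments − buffer)/subunits, using moles recovered in each pellet. Report both and their difference, claiming added binding only beyond replicate uncertainty. Retention is too little documented to borrow a correction, so measure every batch.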